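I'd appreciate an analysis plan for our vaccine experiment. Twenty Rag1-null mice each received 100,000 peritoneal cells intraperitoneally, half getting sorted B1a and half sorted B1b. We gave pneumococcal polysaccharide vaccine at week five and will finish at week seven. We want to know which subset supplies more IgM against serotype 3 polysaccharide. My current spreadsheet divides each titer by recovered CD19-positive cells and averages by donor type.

Replace that CD19 column with two columns, one for each subset actually present. After seven weeks, your B1a recipients may also contain plenty of B1b cells and match the other group's titers for that reason. A combined denominator conceals this.

Bleed and lavage each mouse together, recording its live cell total. Select CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative events. Only then apply CD5, placing the cutoff with a staining control and intact wild-type cells. Each subset's share of live events, times the live total, gives its number.

Look at those numbers by donor type first. Other groups have had mixed results, and if your grafts stayed true to the sort, comparing donor types is fine.

Next, draw serotype 3 IgM against B1a number and against B1b number, colored by donor type. Compute Spearman coefficients and inspect each color separately. A B1b trend in both colors implicates CD5-negative cells, unless total B1 number predicts equally well, which would suggest general engraftment. Run total IgM to confirm that the grafts function.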